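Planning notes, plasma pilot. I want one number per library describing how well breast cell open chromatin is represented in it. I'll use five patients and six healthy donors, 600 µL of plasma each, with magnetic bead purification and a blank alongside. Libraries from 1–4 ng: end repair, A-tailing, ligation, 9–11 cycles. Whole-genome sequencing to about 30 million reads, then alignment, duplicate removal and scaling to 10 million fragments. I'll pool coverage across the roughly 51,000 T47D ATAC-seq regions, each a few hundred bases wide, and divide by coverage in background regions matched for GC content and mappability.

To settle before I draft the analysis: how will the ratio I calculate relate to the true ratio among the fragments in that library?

The calculated ratio should closely match the true ratio in each library, with a sampling error of roughly half a percent and no systematic inflation from the sequencing depth.

The depth does look thin at first. Ten million fragments of about 165 bases give only about 0.5-fold coverage, so a typical region will hold one or two fragments, and many will hold none. That would matter if I were calling peaks or scoring regions individually, but I am pooling a list chosen independently of these reads. At roughly 400 bases each, 51,000 regions span about 20 Mb, or 0.65% of the genome, and should collect on the order of 65,000 fragments. The counting error on that total is about 0.4%. An equally large background set brings the error on the ratio to roughly 0.6%, and a larger one brings it back towards 0.4%. Even if the open regions had only half the background coverage, the error would stay below 1%.

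Sparse sampling also has no preferred direction. Provided I keep the empty regions in the totals, it reduces the expected target and background counts by the same factor, which cancels on division. The same holds for scaling to 10 million fragments. Duplicate removal should cost little, since 1 ng of plasma DNA contains billions of fragments and even modest conversion leaves far more distinct molecules than I will sequence. Matching for GC content and mappability takes care of the main differences in how readily the two sets are read and aligned.

I'll draft the analysis as planned, reporting mean coverage per base across all the T47D regions divided by mean coverage per base in the matched background. A value of 1 means equal representation, and a value of 0.90 means that those regions really are about 10% underrepresented in that library.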